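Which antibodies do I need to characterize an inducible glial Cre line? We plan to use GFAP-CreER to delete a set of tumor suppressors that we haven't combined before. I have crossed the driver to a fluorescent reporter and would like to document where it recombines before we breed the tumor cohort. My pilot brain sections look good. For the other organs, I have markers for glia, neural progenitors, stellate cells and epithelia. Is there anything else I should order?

Best answer: Order CD31, and use it to search blood vessels, especially in skin. Your panel can identify only the lineages you already expect, so a labeled endothelial cell would probably pass for a Schwann cell or an astrocyte endfoot.

GFAP-CreER can recombine in a small fraction of skin endothelium. Losing Pten and Trp53 leaves those vessels looking normal, but losing Ptpn12 as well can give nearly every mouse angiosarcoma. Neither sparse labeling nor an uneventful earlier cross clears a lineage for your combination.

1. Give reporter mice your exact study regimen, and keep uninduced controls.
2. Collect brain and the other organs, including mediastinum and skin from the head, extremities and perianal region. Section them even if they look unlabeled.
3. Add CD31 to your panel in every tissue, with PROX1 to identify lymphatics.
4. Find vessels in the CD31 channel first, and only then look for reporter. This is the step that reveals rare cells. Confocal stacks and nuclear ERG help exclude neighboring glia and pericytes.
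5. Report double-positive cells over total endothelial cells for each site. Zero among N gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells. Use several sections and mice, since labeling can cluster.
6. If you find any, test current driver expression by staining CD31 with Cre or a marker carried on the transgene. Watch the cohort for dark skin lesions, which could force euthanasia before brain tumors develop.

Should vascular tumors arise, check histology, CD31 and PROX1, and confirm recombination by PCR. A malignant, CD31-positive, PROX1-negative tumor supports angiosarcoma. Deleting the same genes with Tie2-CreER tests its endothelial origin.

The evidence is limited to one line on a mainly FVB background, so measure your own. Labeling establishes a risk, while the genes deleted determine whether tumors follow.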